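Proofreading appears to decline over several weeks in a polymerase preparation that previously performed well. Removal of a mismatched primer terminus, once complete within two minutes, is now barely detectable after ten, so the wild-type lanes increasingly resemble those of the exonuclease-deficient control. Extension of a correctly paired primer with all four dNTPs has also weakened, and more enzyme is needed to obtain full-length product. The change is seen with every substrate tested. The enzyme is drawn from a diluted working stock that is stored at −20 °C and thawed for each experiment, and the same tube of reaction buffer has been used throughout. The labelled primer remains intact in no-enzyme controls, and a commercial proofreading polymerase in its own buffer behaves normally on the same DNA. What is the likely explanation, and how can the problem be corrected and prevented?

The diluted working stock has most likely lost activity through repeated freezing and thawing. Both excision and extension have weakened, which points to a general loss of active enzyme, and dilute protein is particularly prone to denaturation and adsorption to plastic. The other candidate is the reaction buffer, whose DTT may have oxidised. The commercial control clears the DNA but does not test this buffer.

To distinguish them, compare the old working stock with a fresh dilution of the concentrated stock, each in old and fresh buffer. Use the same nominal enzyme concentration and follow mismatch removal at 0.5, 2 and 10 minutes. Recovery with fresh enzyme implicates the working stock, recovery with fresh buffer implicates the buffer, and both may contribute. If nothing restores activity, try an unopened aliquot, then repurify. Discard whatever has failed, and repeat any comparisons made during the decline.

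For prevention, snap-freeze concentrated enzyme in single-use aliquots with 10 to 20% glycerol and store them at −80 °C. For frequent use, a stock in 50% glycerol stays liquid at −20 °C, preferably in a freezer without automatic defrosting. Dilute on ice on the day into buffer containing about 0.1 mg/mL BSA and 1 mM fresh DTT. Aliquot the reaction buffer too, and keep two-minute mismatch removal as the benchmark for each batch.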